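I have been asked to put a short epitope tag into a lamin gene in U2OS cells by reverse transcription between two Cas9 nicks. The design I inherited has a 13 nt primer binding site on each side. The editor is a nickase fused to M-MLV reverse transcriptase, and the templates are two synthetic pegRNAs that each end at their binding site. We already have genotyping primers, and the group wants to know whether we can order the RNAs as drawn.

I will order the 13 nt designs and run the usual prime editing pilot, because that length is a sensible starting point for this enzyme and these templates.

I would hesitate if LINE-1 ORF2p were copying a polyadenylated RNA. That enzyme favors poly(A) and extends mismatched primers, so the genomic flap can apparently start on the tail instead of at its intended match. A site this short can then leave about half of the first-strand junction reads faulty while the opposite junction looks excellent. In that system I would begin near 30 nt.

Our enzyme is M-MLV, however, and our RNAs stop at the binding site. There is no tail to prime on, so I have no reason to import the longer design.

After transfection, I will amplify across the edit in treated and untreated cells and divide the reads with the exact intended allele by all reads that pass quality filters. I will count indels and scaffold insertions as usual. If the yield is poor, I will do the ordinary screen of guides and nearby binding site lengths.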